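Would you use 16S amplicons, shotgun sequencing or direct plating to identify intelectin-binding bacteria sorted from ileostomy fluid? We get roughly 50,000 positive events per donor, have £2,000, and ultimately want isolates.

I'd plate directly and use 16S amplicons to guide colony picking. Binding is often strain-specific, so you want the donors' own isolates. Shotgun sequencing is unreliable from 50,000 cells and better saved for confirmed binders.

Sort into reduced medium, minimising oxygen exposure and keeping calcium in the staining buffer. Spread about 10,000 events, at two dilutions, across anaerobic YCFA and blood agar, plus aerobic blood agar. Freeze the remainder for 16S alongside presort, negative and sheath-blank samples. Enriched taxa missing from your plates tell you which media to try next. Sorting can reveal rare binders, so also pursue taxa undetected presort that recur in positive fractions and are scarce in negatives and blanks, even apparent skin or environmental contaminants.

Pick around 48 colonies per donor over five days, and retest with and without EDTA before identifying them. Allow roughly £700 for amplicons, £800 for culture and identification, and £500 for genomes.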